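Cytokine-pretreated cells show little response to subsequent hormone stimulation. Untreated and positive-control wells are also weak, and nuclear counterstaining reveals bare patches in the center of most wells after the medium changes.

The likeliest problem is that the medium changes are stripping or drying the monolayer. Because the untreated and positive-control wells are weak too, you can't yet conclude that the cytokine blunts the hormone response.

Central bare patches usually come from dispensing straight onto the cells or from aspirating completely, since the center dries first while the meniscus keeps the rim wet. Turn off the vacuum and use a pipette at the wall, leaving a little liquid behind. Handle only a few wells at once, and run warm medium slowly down the side. Adding the hormone as a 10x concentrate saves one exchange altogether.

Weak attachment comes next, particularly if the cells are overconfluent or serum-starved for long periods. Coat with collagen or poly-D-lysine as suits the cell type, shorten starvation to two to four hours, and wash with buffer containing calcium and magnesium. Uneven seeding is less likely, but if the centers are sparse from the start, avoid swirling and let the plate sit for 20 minutes before incubating.

To tell these apart, run one plate without cytokine, comparing your usual handling with gentle handling on coated and uncoated wells, each with and without hormone. Photograph the same centers before and after every change, including fixation and staining washes. Sudden holes with torn edges suggest shear, damage that worsens in the last wells refilled suggests drying, and sheets lifting despite gentle handling suggest attachment.

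If you still have images from this run, measure signal per cell in the intact areas. A normal response there means cell loss explains the weak wells. If intact monolayers also respond poorly, make fresh hormone, run a dose response and short time course, and check the detection reagents, then try an earlier passage.

Bring the cytokine back once the controls respond reliably, and count nuclei in those wells too, so that toxicity isn't mistaken for hormone resistance.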